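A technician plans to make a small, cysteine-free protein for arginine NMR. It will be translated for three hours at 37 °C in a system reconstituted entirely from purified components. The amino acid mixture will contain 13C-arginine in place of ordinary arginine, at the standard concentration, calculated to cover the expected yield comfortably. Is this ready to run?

Model answer: Incorrect disulfides cannot form, since the protein lacks cysteine.

Budgeting a label from expected consumption can fail when the producing system also makes an unlabeled version. In ordinary E. coli in glucose–ammonium medium, arginine incorporation can stay low up to about 40 mg/L and exceed 85% at 80–120 mg/L, despite feedback inhibition. Diversion is a possible cause, and mixed reports mean that people using cells should check their enrichment.

That shortfall requires a source of unlabeled arginine. Purified translation machinery has no pathway for making it, and no polyamine pathway to drain the supply. Essentially every arginine incorporated must come from the labeled stock, so the technician should run the reaction as planned, at the standard concentration.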